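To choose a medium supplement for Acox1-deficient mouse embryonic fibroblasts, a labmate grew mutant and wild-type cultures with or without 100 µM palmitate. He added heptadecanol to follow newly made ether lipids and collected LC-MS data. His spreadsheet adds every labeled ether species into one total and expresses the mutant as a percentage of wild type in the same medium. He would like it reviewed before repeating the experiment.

The total needs replacing with separate readouts for phosphatidylethanolamine (PE) and phosphatidylcholine (PC). When peroxisomal beta-oxidation is missing, palmitate can bring ether PE synthesis nearly back to normal without moving ether PC, so adding them understates the fold recovery. Palmitate also markedly reduces labeled ether PC in wild type. His percentage could therefore improve partly because its denominator shrinks.

The repeat should run as follows.

1. Give each genotype, in each medium, 40 µM heptadecanol or vehicle for 24 hours.
2. Make PE(O-39:7) the deciding marker and PC(O-37:4) a secondary one. Verify that both are abundant and grow with labeling time. If not, choose among the O-37:4, O-37:5, O-39:6 and O-39:7 products. Leave out odd-chain diacyl lipids, which need no peroxisomes.
3. Divide each marker's area by that of its standard, PE(14:0/14:0) or PC(14:0/14:0), multiply by the standard amount, and divide by mg protein. Use arbitrary units, since species differ in response.
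4. Subtract the corresponding vehicle value to obtain synthesis.
5. Look for a palmitate-driven rise in the mutant's own PE marker, then set its level against wild type in both media.

Other labeled ether PE species should agree. If palmitoyl diacyl PC climbs as other PC species drop, he should suspect altered PC composition before inhibition. AGPS or PEX1 knockouts should make almost nothing, and cells without any peroxisomal ABCD transporters should not be rescued. FAR1 knockouts cannot serve as negatives because the label bypasses that enzyme. To probe the later steps in the endoplasmic reticulum, he can substitute 20 µM batyl alcohol and read PE(O-40:7) and PC(O-40:6).

Evidence for the class difference is confined to HeLa cells at one dose and time, so he should inspect both classes in his mouse cells. The result describes net incorporation and cannot reveal a shortage of fatty alcohol.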